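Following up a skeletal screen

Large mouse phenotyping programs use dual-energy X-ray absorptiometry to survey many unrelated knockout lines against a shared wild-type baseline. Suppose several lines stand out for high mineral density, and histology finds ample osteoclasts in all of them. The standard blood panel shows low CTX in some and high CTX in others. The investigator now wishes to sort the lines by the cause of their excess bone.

Test osteoclast function in culture for every line, including those with high CTX. Sorting by the blood panel can put severe resorption failures in the wrong group, since their CTX may be two or three times normal. The likely reason is that an enlarged bone surface houses many more osteoclasts. Expressing CTX relative to TRAcP 5b is poorly validated here, and a trafficking defect can depress TRAP secretion along with resorption.

Begin with microCT. Where bone has replaced the marrow space, collect spleens from about six young mutants and six littermates. Plate one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding on alternate days. Allow seven days on mineral coating, or longer on bone slices, where medium CTX also reports collagen digestion. Remove cells with 10% bleach and divide resorbed area by the osteoclast count in parallel wells.

Provided osteoclasts form, a mutant/wild-type confidence interval wholly below a margin preset from control variability establishes defective resorption. Assigning a line to increased formation requires its own evidence, such as calcein labeling.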